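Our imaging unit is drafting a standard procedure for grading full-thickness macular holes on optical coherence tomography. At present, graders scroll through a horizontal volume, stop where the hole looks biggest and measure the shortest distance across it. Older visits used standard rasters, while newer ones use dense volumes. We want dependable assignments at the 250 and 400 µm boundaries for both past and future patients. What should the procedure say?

A horizontal volume is built by sweeping the beam along parallel lines, so every width you obtain runs in one direction. The minimum linear diameter, however, is the narrowest gap in whichever meridian is widest, and about three times out of four that meridian points elsewhere. Your readings will tend to be low. Dense volumes locate the center better but still cut in the same direction.

**Change the acquisition for future patients.** Take about 24 radial sections, manually centered on the hole, while the other eye holds a fixation target. Discard decentered scans, which can make holes look too oval. At 1:1 µm scaling, choose the widest meridian and measure its tightest gap parallel to the pigment epithelium, excluding any operculum. Record the perpendicular gap divided by this gap. Values close to one indicate roundness.

**Qualify the past readings.** For standard rasters, add 45 to 50 µm to approximate a radial value. Holes reading about 210 to 250 µm or 360 to 400 µm probably belong one group higher. Dense volumes probably need less, so flag their borderline holes as possibly larger. The discrepancy varies between eyes by around 60 µm, so always give raw value, scan mode and probable group together. Never adjust radial readings or proven round holes.

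**Calibrate locally.** Support for the offset is limited. Scan some eyes both ways, average radial minus horizontal for each raster density, and look for a trend with size.

**Audit the graders.** Repeat masked readings weeks later and plot differences against means. Repeatability is twice the standard deviation of those differences. Allow roughly 25 µm for experts, up to 60 µm for trainees and 60 to 80 µm between people. Graders can agree while sharing the same bias.

**Preserve the originals.** Use unadjusted horizontal values where protocols or trial comparisons require them. Better prediction of surgical outcome from radial sizing remains unproven.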